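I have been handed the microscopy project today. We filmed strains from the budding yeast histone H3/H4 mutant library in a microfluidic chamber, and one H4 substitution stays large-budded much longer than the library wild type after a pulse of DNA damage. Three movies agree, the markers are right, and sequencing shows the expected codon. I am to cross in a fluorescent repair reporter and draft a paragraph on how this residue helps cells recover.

All three movies came from one stock, so they only tell me how that stock behaves. It could carry a second mutation, or it could have become diploid while keeping its markers and its ability to mate. Even a strong phenotype can vanish or worsen when the allele is remade, whether I score it by camera or on plates. What I need most is the same substitution in a fresh haploid.

First, I will hold off on the reporter cross and measure DNA content by flow cytometry beside known haploids and diploids. If the cytometer is booked, I can dissect a pilot cross to wild type next to a control cross. Heavy spore death across genotypes would suggest that a diploid parent had given me a triploid.

For an early look, I can put the mutant plasmid into a haploid deleted for both H3-H4 loci and remove the covering wild-type plasmid. Normal recovery there would settle nothing, since extra copies might hide the defect.

The deciding experiment is integration. I need a haploid with one H3-H4 locus replaced by a marker different from my cassette's, and the other locus intact. I will transform in the cassette, select its marker, screen for loss of the old marker, and confirm by flanking PCR and sequencing. Then I will cross in the second locus deletion and the reporter. A wild-type cassette goes through the same steps to make my control.

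I will check the new strains' ploidy, freeze them at once, and film several independent isolates with and without damage. If the delay recurs and segregates with the allele, I can credit the substitution. If it disappears, I still won't know why, since background or an acquired mutation could matter as much as ploidy.

For now, my paragraph will say, "The library strain recovers slowly."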